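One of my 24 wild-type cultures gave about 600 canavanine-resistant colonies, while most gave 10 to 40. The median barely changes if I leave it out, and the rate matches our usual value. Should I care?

No, that's an ordinary jackpot. A mutation arose early in that culture and its descendants kept dividing, which is exactly what the Luria-Delbrück distribution predicts. With 24 cultures and typical counts of 10 to 40, you should expect one this large every few experiments.

Keep it in the dataset. Median and maximum likelihood estimators are barely affected by a single jackpot, and your usual rate is good evidence that the assay worked. Just avoid calculating the rate from the mean count, which jackpots inflate. If the plate was too crowded to count precisely, record it as approximately 600, since the exact number will make almost no difference.

I'd only look further if many cultures in a run came out uniformly high, which would suggest resistant cells in the inoculum and call for a fresh colony and a smaller starting number. For this run, report the rate from all 24 cultures with its 95% confidence interval and carry on.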